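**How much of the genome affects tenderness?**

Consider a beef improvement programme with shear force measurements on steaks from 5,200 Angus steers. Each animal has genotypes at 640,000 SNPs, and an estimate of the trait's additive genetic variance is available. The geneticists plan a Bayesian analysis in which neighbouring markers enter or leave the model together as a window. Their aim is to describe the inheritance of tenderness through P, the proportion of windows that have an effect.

Learn P from a sparse panel, then hold it constant in the dense analysis. Estimating it directly from so many more SNPs than animals can bring nearly every window into a common-variance model, probably because spare markers absorb noise. Chains may agree on this wrong answer. Window-specific variances fail differently: either exclusion or a tiny variance can silence a window, so P lingers where it began. Thinning is legitimate because removing markers does not move causal loci.

1. Form W windows of about 1 Mb and retain about 50,000 evenly spaced SNPs.
2. Within an included window of m SNPs, give each an inclusion probability of min(1, k/m), with k = 10.
3. Use one common effect variance with prior mean Va/(H × P₀ × W × k). Here Va is additive genetic variance, H is mean heterozygosity and P₀ is the starting proportion.
4. Run chains from 0.04 and 0.4. At every iteration, sample P from Beta(1 + w, 1 + W − w), where w counts included windows.
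5. Distrust an estimate that tracks its start or nears one, since even this panel can inflate P when records are few. Simulate traits with known P on the steers' genotypes. If recovery fails, thin further or report results across assumed values.
6. Fix P at the pilot's posterior mean and restore all SNPs to the same windows. Set k = 2 and recalculate the variance prior. Window-specific variances are now acceptable.
7. Rerun at the pilot's credible limits. If you narrow the windows, rescale P so that P × W stays roughly unchanged.

The procedure rests on limited simulation, with its stages checked separately. It is untested for real traits, rare variants and major genes, and other samplers may differ, so step 5 matters. Errors in P harm conclusions about architecture more than predictions. With many more animals, direct estimation may succeed.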